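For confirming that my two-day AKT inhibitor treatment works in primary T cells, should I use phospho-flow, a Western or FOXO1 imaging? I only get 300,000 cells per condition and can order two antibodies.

I'd use phospho-flow. Your 300,000 cells are enough for a stain and controls, and you can exclude cells that died during treatment.

Order directly conjugated, flow-validated antibodies against phospho-PRAS40 (Thr246), a direct AKT substrate, and phospho-S6 (Ser240/244), which is brighter but also responds to other inputs. With an allosteric inhibitor such as MK-2206, you can swap PRAS40 for phospho-AKT (Ser473). Avoid that with ATP-competitive drugs such as capivasertib or ipatasertib, which often raise phospho-AKT while working.

1. Pilot the staining on spare cells, comparing unstimulated, stimulated and stimulated cells given a one-hour inhibitor pretreatment.
2. At 48 hours, split each condition in two. Leave half as it is and stimulate half with crosslinked anti-CD3/CD28 for 15 to 30 minutes, since resting T cells have little signal to inhibit.
3. Add a fixable viability dye for the last few minutes, keeping the drug in every step before fixation because signaling can rebound quickly.
4. Fix in 2 to 4% formaldehyde for 10 to 15 minutes, wash, and permeabilize in ice-cold 90% methanol for 30 minutes.
5. Wash twice, stain for an hour at room temperature, and compare median fluorescence in live singlets against vehicle, with fluorescence-minus-one controls.

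Use V-bottom plates and spin at about 800 g after fixation to limit losses. Compare cells of similar size, since inhibited T cells may be smaller, and aim for three donors. A fall in both markers is good confirmation. If the one-hour treatment works but the two-day one doesn't, suspect drug loss or adaptation and try refreshing it daily.

A Western is the fallback if PRAS40 is too dim by flow. Lyse directly in about 20 µL of sample buffer and probe phospho and total PRAS40, expecting only one lane per condition. FOXO1 imaging is better if localization is your real question, but T cells have little cytoplasm to score, and FOXO1 is already largely nuclear at rest.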